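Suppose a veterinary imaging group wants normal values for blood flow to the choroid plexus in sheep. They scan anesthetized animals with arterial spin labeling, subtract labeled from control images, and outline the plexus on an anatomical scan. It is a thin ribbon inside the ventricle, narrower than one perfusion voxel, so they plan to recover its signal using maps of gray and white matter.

Their values would probably come out too high. Labeled water also enters the surrounding cerebrospinal fluid (CSF), and their model credits it to the plexus. In humans, expect roughly 30%, although improved accuracy rests on simulations. For sheep, compare both fits yourselves.

Count the plexus as gray matter, then regress the difference signal on three fractions, gray, white and CSF, in each 5×5 neighborhood. Calculate flow from the gray coefficient. And please don't call the CSF coefficient blood–CSF exchange, because arteries crossing the fluid contribute to it too.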